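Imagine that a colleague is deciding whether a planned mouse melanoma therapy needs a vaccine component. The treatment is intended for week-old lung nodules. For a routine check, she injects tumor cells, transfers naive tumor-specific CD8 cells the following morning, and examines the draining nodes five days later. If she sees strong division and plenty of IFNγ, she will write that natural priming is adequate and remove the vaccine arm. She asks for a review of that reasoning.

The check would not justify removing the arm, because it tests the response to newly injected cells. Once lung melanoma nodules are established, they can still activate naive CD8 cells while yielding few IFNγ producers in the nodes. This can happen with stable tumors and no nodal spread, and a good next-day response hides it. Since laboratories report different outcomes, she needs to measure it in her own mice.

She should give dye-labeled T cells to unchallenged, day 1 and day 7 recipients, including a noninvasive line so that invasion during the assay does not confuse the reading. Five days later, she should assess division, IFNγ and nodal tumor separately. Absent division calls for a look at antigen supply. If day 1 also fails, she should validate the assay with immunized mice.

If day 7 matches day 1 for IFNγ, this defect gives her no reason to keep the vaccine. If day 7 cells divide but make little, she should retain the arm and test whether vaccination helps.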